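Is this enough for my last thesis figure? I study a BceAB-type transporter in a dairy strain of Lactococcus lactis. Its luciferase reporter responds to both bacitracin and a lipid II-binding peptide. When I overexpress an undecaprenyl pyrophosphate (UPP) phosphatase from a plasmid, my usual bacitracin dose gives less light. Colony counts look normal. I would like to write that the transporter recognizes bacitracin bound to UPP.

Best answer: Not yet. Extra phosphatase can dim a reporter nonspecifically in perfectly viable cells. You need a change in the half-maximal dose (EC50) that appears with bacitracin but not with your lipid II binder. Try deleting the main UPP phosphatase, since target buildup may show this more cleanly. Titrate both drugs below inhibitory levels in parent and mutant, scale each curve to its own range, and compare fitted EC50 values. A drop for bacitracin alone supports UPP dependence. Experience varies between labs, so verify any shift in your strain by complementation.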